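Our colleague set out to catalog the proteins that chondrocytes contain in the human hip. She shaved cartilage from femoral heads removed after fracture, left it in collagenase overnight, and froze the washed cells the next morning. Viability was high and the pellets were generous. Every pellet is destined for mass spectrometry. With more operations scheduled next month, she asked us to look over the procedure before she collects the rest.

Fix the next shavings before digesting them, using 0.1% paraformaldehyde at 4°C for 2 hours, straight after dissection. After a PBS wash, give them 1 hour in 0.1% pronase and a night in 0.1% type I collagenase, both at 37°C. The cells will still come free, and a catalog of roughly 7,000 proteins is realistic. Avoid histology-strength fixative, which may obstruct digestion and extraction.

The high viability offers no reassurance, because it means the cells could react throughout isolation. Expect several percent of proteins to shift, mostly upward and some more than tenfold. Hurrying the digest and inhibiting translation would leave short-lived proteins decaying without replacement.

The existing pellets should be labeled as isolated live and kept out of the hip catalog, since fixing them now reverses nothing. For the next few donors, she should fix half the tissue before digestion and half afterward. Much lower HMOX1 and retained BNIP3 in the former would indicate success, although equivalence to undigested cartilage remains unproven.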